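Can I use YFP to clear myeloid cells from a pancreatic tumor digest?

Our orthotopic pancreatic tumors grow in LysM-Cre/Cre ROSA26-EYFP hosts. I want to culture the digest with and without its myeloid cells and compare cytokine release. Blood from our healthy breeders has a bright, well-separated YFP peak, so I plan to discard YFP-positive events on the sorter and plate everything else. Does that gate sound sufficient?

LysM-Cre labeling depends on where a cell is as well as what it is. Even in Cre homozygotes, tumors can be labeled far less completely than healthy blood. Your supposedly depleted culture could retain around 80% of its neutrophils and half of its monocytes, macrophages and CD11b+ dendritic cells.

Remove those cells by surface staining, for example with CD45 and CD11b, and reanalyze the sorted material for purity.

The rough figures come from just one mammary model with EYFP, and reports from other groups are inconsistent, so measure your pancreatic tumors at the usual harvest day. Gate each myeloid population by antibodies first, then read its YFP-positive percentage against a Cre-negative host with a tumor. Run blood and lung from the same animals. Better-labeled lung neutrophils and nearly all-positive alveolar macrophages would tell you that the line is sound even if tumor labeling is poor.

Whether the dark cells are unrecombined or merely dim, they can still release cytokines into your wells.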